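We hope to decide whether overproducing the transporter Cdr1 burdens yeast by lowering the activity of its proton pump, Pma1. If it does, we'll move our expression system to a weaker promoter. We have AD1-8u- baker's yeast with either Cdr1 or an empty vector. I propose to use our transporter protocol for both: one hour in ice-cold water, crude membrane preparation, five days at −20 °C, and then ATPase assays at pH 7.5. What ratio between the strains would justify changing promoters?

No ratio from that protocol could justify it. In crude membranes of both these strains, cold-water starvation followed by −20 °C storage leaves Pma1 undetectable at pH 7.5. Dropping only the starvation is insufficient, because freezing alone removes about half the pump's activity in controls and about three quarters in Cdr1 cells. That could create a twofold difference by itself.

Grow several independent pairs of cultures, harvest without starvation, and assay the membranes unfrozen on the same day. Use 3–10 µg of protein for 60 minutes at 30 °C, staying within your phosphate standards. Include replicate wells with no inhibitor, 400 µM vanadate, 40 µM oligomycin, and both. Vanadate also inhibits Cdr1, so estimate Pma1 as the oligomycin rate minus the rate with both.

Divide the Cdr1 strain's estimate by the control's for each pair, and calculate a confidence interval. Any transporter activity that resists oligomycin would inflate the estimate and could mask a decrease. Try the weaker promoter if the interval from these fresh preparations lies clearly below one.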